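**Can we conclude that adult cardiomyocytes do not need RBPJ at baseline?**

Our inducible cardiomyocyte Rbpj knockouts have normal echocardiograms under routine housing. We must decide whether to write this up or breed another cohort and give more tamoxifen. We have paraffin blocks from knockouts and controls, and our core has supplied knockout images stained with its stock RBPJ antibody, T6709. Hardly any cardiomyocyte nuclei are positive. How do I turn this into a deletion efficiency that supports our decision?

**Best answer**

The usual approach is to report the percentage of negative nuclei, but here that could suggest almost complete deletion even if Cre had done nothing. T6709 staining corresponds to Notch activation, and unstressed adult myocardium is nearly blank with it while still containing RBPJ. Your images cannot distinguish a dispensable protein from a failed knockout.

Go back to the blocks before breeding anything.

1. Switch to an antibody that recognizes total RBPJ, such as rabbit monoclonal D10A4 from Cell Signaling. This matters more than any adjustment to detection.
2. Process both genotypes together, using heat retrieval at pH 9 followed by 5% BSA.
3. Apply D10A4 at a starting dilution of 1:300 alongside mouse anti-α-actinin, overnight at 4°C. With amplification, work toward 1:2,000.
4. Incubate in secondaries at room temperature for one hour. Include DAPI and wheat germ agglutinin so that interstitial nuclei are not counted as muscle.
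5. Select the condition giving the clearest genotype contrast. Require obvious nuclear signal in controls and retained signal in knockout non-myocytes.
6. Count cardiomyocyte nuclei and compute loss as 1 − (K ÷ C), where K and C are the positive fractions in knockouts and controls. Dividing by C allows for nuclei that the stain misses.

If most cardiomyocytes have lost the protein, you can argue that the functions you measured tolerate its loss over your observation period. If many retain it, the normal echocardiograms are inconclusive, and improving induction makes sense. If controls remain blank, you do not yet have a usable assay.

Results with these clones are not consistent across labs, and the comparison relies mainly on qualitative chromogenic staining. Pilot any fluorescence, and ask the core to run both clones on neighboring control sections, with injured heart as a T6709 positive control. That will show whether your original images were informative.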